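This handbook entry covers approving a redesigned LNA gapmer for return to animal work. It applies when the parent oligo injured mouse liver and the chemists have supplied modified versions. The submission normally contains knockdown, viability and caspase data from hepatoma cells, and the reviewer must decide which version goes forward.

The usual comparison uses calcium-supplemented glucose medium, where glycolysis can make even the toxic parent look nearly harmless.

1. Prepare glucose-free DMEM with 10% FBS and 10 mM galactose, so that survival depends on mitochondria. Add 9 mM CaCl₂ for uptake.
2. Titrate the parent, redesigns and a tolerated control for two to five days, because death develops slowly.
3. Normalize to healthy oligo-free wells in that medium, since galactose changes growth.
4. Advance clean redesigns only if the parent clearly separates from the tolerated control. Confirm in mice, because validation with gapmers remains limited.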